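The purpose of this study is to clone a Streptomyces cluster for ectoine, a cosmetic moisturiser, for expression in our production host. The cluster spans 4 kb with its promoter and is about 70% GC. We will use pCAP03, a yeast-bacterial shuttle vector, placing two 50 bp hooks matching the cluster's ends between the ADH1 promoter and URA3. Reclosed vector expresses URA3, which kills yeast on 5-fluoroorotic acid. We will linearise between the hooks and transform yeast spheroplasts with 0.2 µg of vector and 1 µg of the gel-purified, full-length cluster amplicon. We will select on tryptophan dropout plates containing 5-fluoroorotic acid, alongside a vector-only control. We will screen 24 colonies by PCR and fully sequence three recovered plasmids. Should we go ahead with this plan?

At 70% GC, the cluster is unlikely to contain a sequence that yeast can use as a replication origin. That matters for capture vectors that rely on the insert to supply one, but pCAP03 carries its own origin and centromere. A 4 kb insert is also small for yeast, and 50 bp of homology at each end is enough for recombination, even in GC-rich DNA.

Once inside the spheroplasts, the cut vector can either recombine with the amplicon or rejoin its own ends. One microgram of a 4 kb fragment is about 0.4 pmol, while 0.2 µg of a vector of roughly 10 kb is about 0.03 pmol, so the insert is in more than tenfold excess. The two hooks total 100 bp, within the spacing that the ADH1 promoter tolerates, so reclosed vector should express URA3 and be eliminated. Capture moves that promoter 4 kb away, and I would not expect bacterial DNA of this composition to drive URA3 appreciably.

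Selection will also favour any cell in which end trimming or mutation has disabled URA3, so some empty survivors are likely. With abundant purified insert, they should not dominate. Even if only a fifth of colonies were correct, the chance of finding none among 24 would be about half a percent, and the vector-only plates will show the background directly. Nor do I see much pressure to lose the insert as colonies grow, because its bacterial promoter should do little in yeast and ectoine is a benign solute.

That leaves errors introduced during amplification. With a proofreading polymerase, most copies of a 4 kb product should be intact. Even if three in ten carried a mutation, three independent clones would all be faulty less than three percent of the time, and full sequencing would expose them.

Yes, go ahead with the plan as written. I am confident that it has a very good chance of delivering a correct clone.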